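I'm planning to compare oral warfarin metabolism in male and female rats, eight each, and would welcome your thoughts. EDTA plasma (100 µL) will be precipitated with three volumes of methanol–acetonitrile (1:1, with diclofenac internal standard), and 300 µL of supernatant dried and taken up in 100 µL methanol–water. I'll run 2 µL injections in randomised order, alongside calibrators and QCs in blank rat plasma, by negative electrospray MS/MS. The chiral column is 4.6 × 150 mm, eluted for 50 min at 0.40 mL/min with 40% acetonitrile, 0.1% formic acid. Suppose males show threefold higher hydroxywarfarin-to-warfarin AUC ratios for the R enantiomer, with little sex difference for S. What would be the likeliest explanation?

Warfarin is cleared largely by cytochrome P450 enzymes, each with its own preference for enantiomer and hydroxylation position. Your column separates R from S, and the mass spectrometer distinguishes the parent from metabolites 16 mass units heavier. A metabolite-to-parent AUC ratio reflects the clearance forming that metabolite relative to the clearance removing it, so differences in dose or fraction absorbed largely cancel.

Rat liver P450 expression depends strongly on sex. Pulsatile growth hormone secretion in adult males supports CYP2C11, and males also express far more CYP3A2, while females have little of either. Both enzymes oxidise warfarin, with CYP3A particularly associated with 10-hydroxylation of the R enantiomer.

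Could male and female plasma simply suppress ionisation differently, given that diclofenac will not track every peak? That would require a large, consistently sex-dependent interference falling on the R peaks while sparing S. With 2 µL injections and a 50-minute separation, it is an unlikely source of a threefold difference, and randomisation keeps instrument drift from following sex.

The likeliest explanation is therefore faster R-warfarin hydroxylation by male-predominant P450s, with S hydroxylation depending more on activities that are similar between the sexes. Slower metabolite removal in males would also raise the ratio, but fits the enzyme biology less naturally. Report each positional metabolite separately, since an excess of 10-hydroxywarfarin would point towards CYP3A2, while increases at the aromatic positions would be more consistent with CYP2C11.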